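A standard antibody panel is meant to pick out type 2 dendritic cells from mouse marrow grown with the factor FLT3L. It also collects precursors, which swallow antigen avidly but activate T cells poorly. Their appetite is then credited to the dendritic cells. Any identifier used beyond the setting where it was checked can lend one population the properties of another. Users of our hearing facility should bear this in mind with plans like the following.

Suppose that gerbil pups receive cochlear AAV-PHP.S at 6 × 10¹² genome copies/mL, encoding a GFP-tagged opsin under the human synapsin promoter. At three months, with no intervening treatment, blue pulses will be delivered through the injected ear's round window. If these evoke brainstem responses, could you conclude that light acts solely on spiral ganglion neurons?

The promoter is your antibody panel, and inner hair cells are your precursors. Because they drive the neurons, any response they contribute would be mistaken for direct neuronal excitation. Unlike precursors, they cannot be gated out of the measurement.

So the conclusion would not follow. Despite the neuronal promoter, most inner hair cells express the transgene under these conditions. Ask us for 220 µm sections perpendicular to the modiolus, which display hair cell rows beside their neurons. Count GFP in both, using calretinin and parvalbumin respectively. If hair cells are positive, compare responses with ears whose hair cells have been ablated with kanamycin. Similar thresholds and amplitudes would support neurons as the main source.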